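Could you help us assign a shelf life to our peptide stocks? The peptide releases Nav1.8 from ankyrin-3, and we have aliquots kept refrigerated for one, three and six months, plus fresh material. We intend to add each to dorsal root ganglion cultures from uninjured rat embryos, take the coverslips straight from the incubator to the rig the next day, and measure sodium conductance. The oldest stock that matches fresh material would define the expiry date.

As planned, even dead stock could match fresh material, because active peptide leaves resting conductance essentially unchanged. Sensitize the neurons so that lost activity becomes visible.

1. Apply fresh, stored or scrambled peptide at one nontoxic concentration for 24 hours.
2. Just before patching each coverslip, add 250 µM 8-Br-cAMP for 30 minutes at 37°C. Keep recording windows brief and equal.
3. Verify stimulation against unstimulated scramble. Total sodium conductance, which may roughly double, is the clearest pilot readout.
4. Measure small neurons in 500 nM tetrodotoxin, using Gmax = peak current density/(Vtest − Vrev), with same-day controls.
5. Confirm that fresh peptide lowers conductance against stimulated scramble. Expect something like a third, but calibrate this yourselves, since supporting data are limited.

Decide beforehand how much reduction a usable stock must retain. Support a storage age when its culture-adjusted confidence interval clears that minimum, reject it when the interval falls wholly short, and otherwise repeat. A nonsignificant difference from fresh stock does not establish stability. If either the stimulation or the fresh control fails, assign no date from that run.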